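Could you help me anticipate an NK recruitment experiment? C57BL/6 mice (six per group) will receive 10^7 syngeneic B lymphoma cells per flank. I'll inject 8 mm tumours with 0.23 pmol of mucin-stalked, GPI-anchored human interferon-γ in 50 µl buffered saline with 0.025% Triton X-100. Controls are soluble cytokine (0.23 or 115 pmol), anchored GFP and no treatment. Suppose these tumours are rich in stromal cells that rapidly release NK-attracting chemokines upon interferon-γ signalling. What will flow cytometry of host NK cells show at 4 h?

Your comparison assumes that anchored and soluble cytokine can both signal, so that what separates them is retention in the tumour. The doses are ample in principle, at about 4.6 nM and 2.3 µM in the injected volume. However, the cytokine is human, while the stroma, NK cells and syngeneic lymphoma are all mouse. Interferon-γ is strongly species-specific, and the human protein does not productively activate the mouse receptor. Anchoring it or giving 500 times more will not supply the missing recognition. Your stromal cells may be fully capable of releasing chemokines, but they won't receive the signal, and any activity you have measured on human cells won't carry over.

The other issue is what differs between the groups besides the cytokine. Untreated tumours escape both the needle and the detergent, and 0.025% Triton is about 0.4 mM, slightly above its critical micelle concentration. It should be quickly diluted and bound in tissue, but some local injury and leukocyte entry are possible. Anchored GFP in the same buffer should cancel most of this. Contaminants such as endotoxin would not necessarily cancel between separate preparations, particularly at the high soluble dose. These effects are probably small, but with no true signal they could be mistaken for one.

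At 4 h, expect NK numbers in the anchored interferon-γ group to be about the same as with anchored GFP, and expect no specific recruitment with either soluble dose. All injected groups may sit slightly above untreated tumours. That would tell you nothing about whether anchoring works. Rebuild the construct with mouse interferon-γ, use mouse cytokine for the soluble controls, and confirm STAT1 phosphorylation or CXCL9 and CXCL10 induction in mouse cells before committing animals. Then count NK cells per gram of tumour, with a later time point as well, since chemokine induction will take up part of those four hours.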